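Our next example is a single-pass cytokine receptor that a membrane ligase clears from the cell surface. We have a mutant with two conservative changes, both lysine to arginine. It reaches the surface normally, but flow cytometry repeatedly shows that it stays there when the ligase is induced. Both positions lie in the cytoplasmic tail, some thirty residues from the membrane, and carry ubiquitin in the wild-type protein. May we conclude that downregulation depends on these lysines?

Notice where the changes sit: they remove ubiquitin attachment sites in the tail. Had they been inside the membrane, I would hesitate, because even a mild substitution there can obstruct a ligase that needs no particular helix sequence. We would then replace the entire segment with polyvaline before calling anything required. But this helix is untouched, and we know what the mutant has lost, since arginine cannot accept ubiquitin as lysine does. So take the ordinary reading. Downregulation depends on this pair, and single mutants will tell us whether either lysine suffices.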